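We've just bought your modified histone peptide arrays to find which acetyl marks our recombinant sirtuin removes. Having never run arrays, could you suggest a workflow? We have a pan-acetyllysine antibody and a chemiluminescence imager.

I'd compare three arrays: sirtuin with NAD+, sirtuin without NAD+, and buffer alone. Marks that are removed lose antibody signal only in the first, while the second controls for bound enzyme masking the epitope.

First confirm activity on a known substrate in solution, and stain one untreated array. Pan-acetyllysine antibodies miss some sequence contexts, and you can only assess marks yours detects.

Block for an hour in TBST with 3% BSA, then rinse into 50 mM Tris pH 8.0, 100 mM NaCl and 1 mM DTT. Start with 0.5 µM sirtuin and 1 mM fresh NAD+ for an hour at 30 °C in a humid chamber, using the volume in the array manual. Keep nicotinamide out, since it inhibits sirtuins, and never let the surface dry.

Wash three times in TBST, apply the antibody at its western blot dilution overnight at 4 °C, wash, and add azide-free HRP secondary for an hour. Wash again, add ECL and image the arrays together at several exposures.

Using unsaturated images, calculate each spot's percentage loss against the no-NAD+ control. Read singly acetylated peptides first, because remaining marks can conceal a loss. If everything fades, reduce enzyme or time, and if nothing does, increase them. Confirm your best hits on soluble peptides by mass spectrometry.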